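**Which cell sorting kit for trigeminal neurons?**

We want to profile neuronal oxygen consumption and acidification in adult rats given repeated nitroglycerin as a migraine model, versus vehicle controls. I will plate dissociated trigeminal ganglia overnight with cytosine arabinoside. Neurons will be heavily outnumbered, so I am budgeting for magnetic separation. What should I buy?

**Best answer:** Try a neuron washout before buying anything. In comparable dorsal root ganglion cultures, removing the few neurons leaves little of either signal, probably because they are so large. Trigeminal cultures need their own check.

Just after plating, rinse spare wells from both groups repeatedly with medium. Assay them alongside mixed wells the next day and count with NeuN and DAPI. Scale each rinsed-well rate to a mixed well's non-neuronal count, then divide by the mixed rate. If that share is too small to explain your nitroglycerin effect, skip the kit.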